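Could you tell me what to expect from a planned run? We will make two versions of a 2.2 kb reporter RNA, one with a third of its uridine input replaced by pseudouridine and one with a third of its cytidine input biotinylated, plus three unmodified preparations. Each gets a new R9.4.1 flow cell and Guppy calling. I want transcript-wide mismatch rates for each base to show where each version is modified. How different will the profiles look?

Carryover is what people generally fear when comparing RNAs of identical sequence, but new flow cells rule that out. Look instead at the step from "this kind of base is misread" to "this kind of base is altered". An instrument that takes in a stretch of material at once need not make its mistakes on the altered part. They may fall on whatever nearby part it was least sure of, so different causes can leave similar traces.

Your pore takes in roughly five bases, and Guppy is least dependable at U. I would expect both profiles to rise mostly there. For pseudouridine, that happens to be the right base. For biotinylated cytidine, it probably reflects neighbouring U calls being tipped over, though this is untested. You might conclude that both RNAs were modified at uridine, or that someone had used the wrong nucleotide stock.

A transcript-wide rise at U cannot tell modified U from modified C, so ask which individual sites change most. Work out mismatches / (matches + mismatches) for every position, subtract its unmodified rate, and use disagreement among the three controls to choose noise and coverage limits. Count bases among the top and bottom 110 sites. Relative to the bottom set and the whole reporter, the top should be rich in U for the pseudouridine version and in C for the biotinylated one. Experience across templates is thin, so confirm that both enrichments persist at other cutoffs and disappear between controls.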